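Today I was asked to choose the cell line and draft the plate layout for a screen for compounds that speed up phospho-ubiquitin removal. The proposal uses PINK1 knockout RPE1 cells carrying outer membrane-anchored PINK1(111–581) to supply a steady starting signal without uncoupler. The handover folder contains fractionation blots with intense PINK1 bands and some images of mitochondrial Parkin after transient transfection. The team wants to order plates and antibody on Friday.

I cannot screen for removal unless there is phospho-ubiquitin to remove, and nothing in this folder measures it. Anchored PINK1 can be abundant yet produce no detectable phospho-ubiquitin or phospho-Parkin, even with uncoupler. The Parkin images might reflect high expression or feedback amplification.

What I want is delivery through TOM, with the helix from Ile111 intact to pack against the C-terminal extension. Our boundaries are right, but the anchor bypasses TOM. My provisional choice is therefore wild type with a depolarization step.

Before ordering, I will compare the anchored line with wild type, D384A and HSP60-targeted 111–581 at controlled expression, using vehicle or 10 µM CCCP for three hours. I will check OPA1 cleavage and basal PINK1 processing, then blot mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin. Each gets normalized to mitochondrial loading and then to depolarized wild type.

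Our anchor deserves that test, since the evidence is thin and reports conflict. If it signals, I will titrate expression and compare recruitment with phosphorylation. If it stays blank while the controls work, the layout needs depolarized wild-type cells.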